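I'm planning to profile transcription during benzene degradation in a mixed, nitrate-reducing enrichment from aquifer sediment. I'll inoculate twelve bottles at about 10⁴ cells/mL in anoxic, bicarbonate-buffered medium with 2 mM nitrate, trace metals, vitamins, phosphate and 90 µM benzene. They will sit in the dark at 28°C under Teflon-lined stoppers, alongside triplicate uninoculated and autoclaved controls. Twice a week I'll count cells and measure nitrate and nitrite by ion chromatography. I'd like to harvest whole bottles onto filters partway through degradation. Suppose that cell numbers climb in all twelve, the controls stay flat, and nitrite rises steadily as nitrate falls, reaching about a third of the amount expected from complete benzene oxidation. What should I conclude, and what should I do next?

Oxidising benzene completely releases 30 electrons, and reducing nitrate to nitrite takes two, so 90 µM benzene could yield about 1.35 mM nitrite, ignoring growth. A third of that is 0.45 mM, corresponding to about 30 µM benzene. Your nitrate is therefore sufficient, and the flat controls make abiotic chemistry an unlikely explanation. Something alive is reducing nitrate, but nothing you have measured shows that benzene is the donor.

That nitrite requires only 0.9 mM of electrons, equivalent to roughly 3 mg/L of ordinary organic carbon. With so little needed, has anything shown that this medium gives no nitrite without benzene? Neither control does, because neither contains living cells, and many members of an enrichment may live on other compounds.

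Only experimental evidence, so far sparse, indicates how much that can matter, as a calculation from the ingredients would suggest a small effect. Dilute inocula can grow quickly and produce about as much nitrite as yours while the benzene remains intact. Vitamins are the suspected donors because they tend to disappear first, but they may not be the only ones. A few inoculated, benzene-free bottles would show whether your culture behaves this way.

For now, report growth and nitrate reduction, with possibly no benzene consumed, and do not filter yet. Follow benzene by headspace gas chromatography in each bottle, using the sterile controls to allow for sorption and leakage. Harvest bottles individually once roughly a third to a half has gone and the concentration is still falling, whatever their nitrite or cell counts.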